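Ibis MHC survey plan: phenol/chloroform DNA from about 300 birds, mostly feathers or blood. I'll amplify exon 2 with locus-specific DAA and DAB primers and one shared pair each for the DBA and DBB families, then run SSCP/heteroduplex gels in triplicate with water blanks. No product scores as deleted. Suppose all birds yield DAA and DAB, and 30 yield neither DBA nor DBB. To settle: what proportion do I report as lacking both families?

Deletion is being scored from a missing band, which poor feather DNA or a primer mismatch could also produce. However, all 30 birds yield DAA and DAB, exon 2 targets of broadly similar size, so their extracts contain amplifiable nuclear DNA. Triplicates make sporadic failure unlikely. For mismatches to explain the pattern, two separate primer pairs would both have to fail on every family member on both chromosomes, in the same birds, despite working in the other 270. Class II alpha and beta genes commonly sit in adjacent pairs that are gained or lost together, so a haplotype lacking the DBA/DBB block is a much simpler explanation.

I will report 30 of 300, or 10%, as lacking both families by PCR, with a rough 95% confidence interval of 7–14%. These birds are scored as homozygous for the absence. Birds with one such haplotype still give bands, so the 10% describes the proportion of birds, and the haplotype itself will be more common.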